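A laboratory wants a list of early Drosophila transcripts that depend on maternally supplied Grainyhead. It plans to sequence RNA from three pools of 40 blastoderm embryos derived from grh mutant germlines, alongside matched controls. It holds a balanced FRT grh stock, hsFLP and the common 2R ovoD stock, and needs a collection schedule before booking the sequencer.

The schedule depends on obtaining the mothers, and these stocks will not supply them. The common 2R ovoD chromosome is lethal over grh alleles, probably because the transgene disrupts grh, although this has not been mapped. An unshocked cross will reveal the missing non-balancer class.

Order a maternally expressed GFP chromosome with the same FRT, such as FRT42D ubi-GFP. Cross these males to hsFLP; FRT42D grh/CyO virgins, and heat-shock the larvae at 37°C for one to two hours on two consecutive days. Mate straight-winged virgin daughters to wild-type males. Before extracting RNA, hand-pick nonfluorescent embryos, using GFP and non-GFP stocks as references. Heterozygous germlines load every egg with GFP, so dark embryos come from mutant clones. Unshocked mothers should lay essentially none.

Usable embryos will be scarce. Measure the dark fraction, f, and the correctly staged fraction, s, in a pilot, and schedule the screening of 120/(f × s) embryos. Confirm candidate targets with an independent allele.

If heterozygous fathers are added later, do not assign genotypes by absent ftz-lacZ expression, because that marker may fail without maternal Grh.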